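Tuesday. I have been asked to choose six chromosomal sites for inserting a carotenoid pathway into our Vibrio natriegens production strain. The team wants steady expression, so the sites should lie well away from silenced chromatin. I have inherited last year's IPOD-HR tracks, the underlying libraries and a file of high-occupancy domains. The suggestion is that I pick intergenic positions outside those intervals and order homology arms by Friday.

If I simply avoid high scores, I could land inside H-NS territory, since silencer-bound DNA can be depleted from the interphase. In V. cholerae, AT-rich foreign regions overlapping H-NS often run negative, while the positive ones tend to be GC-richer and metabolic.

My exclusion file therefore needs both signs. I'll negate the scores, recompute cutoffs and call again. I'll count quiet troughs as candidates only if they precede polymerase subtraction, which can fake them at active genes. I haven't established our strain's sign, so I'll inspect known silent islands before ordering anything.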